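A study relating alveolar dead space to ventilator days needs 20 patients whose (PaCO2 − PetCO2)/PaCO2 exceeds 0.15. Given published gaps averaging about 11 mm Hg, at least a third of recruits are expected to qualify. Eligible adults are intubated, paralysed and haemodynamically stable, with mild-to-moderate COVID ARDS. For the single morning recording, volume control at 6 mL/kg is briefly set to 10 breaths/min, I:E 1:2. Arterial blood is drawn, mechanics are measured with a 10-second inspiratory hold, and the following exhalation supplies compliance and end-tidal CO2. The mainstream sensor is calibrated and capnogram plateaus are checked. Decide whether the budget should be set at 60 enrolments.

Twenty from 60 requires the full one-third yield, so much depends on whether this protocol measures the same gap as the published one. At a PaCO2 of 45 mm Hg, the threshold is a gap of about 6.8 mm Hg. Against an average of 11, a third looks conservative, even allowing for milder disease.

Could the recording be unreliable? Paralysis removes spontaneous effort, haemodynamic stability limits swings in lung perfusion, and calibration and plateau checks address sensor error and incomplete exhalation.

But is the breath after a 10-second hold interchangeable with an ordinary breath? At 10 breaths/min and 1:2, inspiration normally lasts two seconds. During the extra ten, blood keeps delivering CO2, pushing alveolar values towards mixed venous levels, while gas has longer to mix between well and poorly perfused regions. End-tidal CO2 will rise, yet it is compared with blood drawn before the hold. The gap shrinks and could even reverse, with a perfectly convincing plateau.

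Would that matter enough? A rise of 5 mm Hg would turn a gap of 11 into 6, taking that patient from 0.24 to 0.13. The actual rise is uncertain and will vary with lung volume, perfusion and CO2 production, so neither a fixed correction nor extra enrolment would repair it. Patients could be ranked wrongly as well as excluded.

The slow rate may also narrow the gap by lengthening expiration, and PaCO2 will be drifting upwards after the drop in minute ventilation. Both make the published average a less secure guide, and the drift makes simultaneous sampling important.

I would not set the budget at 60 on this protocol. Take end-tidal CO2 from several ordinary breaths during the arterial draw, before the hold, and keep the hold for mechanics. Then fix the budget after the first 15 patients measured that way, retaining 60 if clearly more than a third qualify, and otherwise raising it to match the observed yield with a margin for so small a sample.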